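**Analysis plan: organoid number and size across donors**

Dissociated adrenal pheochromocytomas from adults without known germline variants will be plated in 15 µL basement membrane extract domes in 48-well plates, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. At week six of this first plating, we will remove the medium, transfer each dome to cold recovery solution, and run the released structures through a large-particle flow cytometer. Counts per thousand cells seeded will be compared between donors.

Only the transferred dome would reach the cytometer, yet these cultures form organoids outside it from about two weeks or later. Collection will therefore be amended to cover the whole well.

Feeds will be drawn gently from clear spots and inspected before disposal. At harvest, we will retain the medium and floor rinse as one fraction, dissolve the dome as another, and rescan for leftovers. Dense clusters, which often form inside, will be picked out, counted separately and kept. Donors will be compared on outside plus inside organoids, using one size threshold and excluding aggregates imaged at plating.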